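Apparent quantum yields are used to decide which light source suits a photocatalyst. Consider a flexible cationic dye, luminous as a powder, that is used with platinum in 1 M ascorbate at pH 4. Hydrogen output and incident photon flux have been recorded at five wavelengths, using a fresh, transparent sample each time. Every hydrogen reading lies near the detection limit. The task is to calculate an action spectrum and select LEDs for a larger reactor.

These readings probably describe dissolved, inactive dye. Concentrated ascorbate can prevent assembly, since counterion identity can outweigh charge screening. First add sodium iodide in the working medium until fluorescence yield stops rising, and establish by microscopy that particles exist. Iodide promotes packing while leaving platinum able to make hydrogen. Prepare every sample by rapid addition, as annealing may depress output about tenfold. That figure is known for only one dye family and can be checked with a heated portion. Then remeasure each wavelength, dividing twice the hydrogen molecules formed by the incident photons.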